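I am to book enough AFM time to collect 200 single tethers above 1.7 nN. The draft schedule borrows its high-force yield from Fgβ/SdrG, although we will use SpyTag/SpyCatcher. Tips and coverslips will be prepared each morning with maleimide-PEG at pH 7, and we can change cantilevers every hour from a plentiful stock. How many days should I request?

Covalent pickup uses up tip sites, but the hourly changes should cover that. I am less comfortable borrowing a yield from reused parts for parts that get used once. Where surviving a load makes something stronger, its record in service overstates what a new one can bear.

The SdrG yield comes from anchors that can be pulled again and again. Mine will be new on every pull, so fewer tethers may reach 1.7 nN, and the booking could be far too short.

I should expect the switch to covalent pickup to reduce the top forces. Repeated stretching probably strengthens maleimide-thiol anchors by hydrolysing their succinimide rings, while a tether pulled once fails with the weaker, closed ring. No standard correction exists. I'll book one pilot day at the planned loading rate, count fingerprint-verified tethers above 1.7 nN, and divide 200 by that daily count. If there are hardly any, I'll ask to keep Fgβ/SdrG before reserving more time.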